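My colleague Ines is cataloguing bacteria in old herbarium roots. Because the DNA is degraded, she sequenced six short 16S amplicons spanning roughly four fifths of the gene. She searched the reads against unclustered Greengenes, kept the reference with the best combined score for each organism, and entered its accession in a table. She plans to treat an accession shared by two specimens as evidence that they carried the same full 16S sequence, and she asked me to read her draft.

Report groups of indistinguishable references in place of single accessions. Even with flawless reads, a panel like this singles out only about 40% of unclustered Greengenes entries, roughly double the share for V4. Many references have a near twin that differs only at unread positions, so the top hit is often an arbitrary choice among ties.

To build the groups, Ines should deduplicate the database, settle how to treat ambiguous bases, and amplify every entry in silico with about two mismatches allowed per primer. She should retain the sequenced bases without primers and merge entries that match in every region, recording amplification failure as a separate state. The fraction that amplify and stand alone is her own uniqueness rate, which is worth having because the 40% guide rests on one panel.

She can then sort reads into regions by primer, fit one abundance vector to all regions by maximum likelihood, and check precision and recall on a mock community. Her genus labels may well stand. A shared group, however, does not establish that two specimens share a full sequence.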